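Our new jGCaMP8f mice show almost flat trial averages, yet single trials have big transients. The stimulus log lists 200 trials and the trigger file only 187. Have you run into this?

This pattern strongly suggests misaligned trials. If 13 triggers were dropped and your script pairs the two files in order, every trial after the first gap gets the wrong stimulus label, or the wrong onset if times come from the log. Real responses then average away. The large transients suggest the indicator is working, and the data are probably recoverable.

1. Find the missing triggers by plotting the intervals between them. Gaps of about twice the usual length mark dropped pulses. If there are none, acquisition probably started late or stopped early. A late start shifts every label, whereas an early stop alone wouldn't flatten the average.
2. Match the files by time. Use the pattern of intervals to pair triggers with log entries, then fit an offset and a clock drift term. Residuals should be under one frame. If you saved the raw trigger channel or a photodiode trace, redetect the onsets from that.
3. Average only the confidently matched trials, since 187 should be plenty. A quick confirmation is that trials before the first gap give a clear response even with the old analysis.
4. If the average stays flat, check the conversion from time to frames, including dropped frames and the rate per plane. jGCaMP8f transients are brief enough that jitter of 100 ms can blunt the peak badly. Plot single trials as a heat map, where a diagonal band indicates drift and a sudden step indicates lost frames or triggers.
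5. If timing is sound, the transients may be spontaneous or related to movement. Compare them with running and the motion correction shifts, and average each cell by stimulus type so that tuning isn't diluted.

Before the next session, make the trigger pulses several samples long, record them on the same acquisition board as the frame clock, and do a dry run of all 200 trials. Have the script stop whenever the counts disagree.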